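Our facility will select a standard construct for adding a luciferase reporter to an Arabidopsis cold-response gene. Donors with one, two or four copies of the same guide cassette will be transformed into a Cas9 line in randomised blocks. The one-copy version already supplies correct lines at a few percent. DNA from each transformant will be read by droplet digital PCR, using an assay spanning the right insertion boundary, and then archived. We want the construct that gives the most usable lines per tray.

A droplet turns positive whenever it holds the assayed boundary, whatever happened at the other end of the insert. Complete and one-sided insertions therefore look alike, however accurately droplets are counted. That matters here because duplicating an effective guide may leave cutting unchanged and shrink precise yield severalfold while boundary positives hold steady.

The primary outcome will therefore be the proportion of all transformants with a correct full-length allele. Droplet results will only flag candidates, whose archived DNA will be amplified with primers outside both homology arms and sequenced. We will also measure indels in about twenty transformants per construct to see whether extra copies increase cutting.

We will apply a two-sided exact trend test to precise counts across copy numbers, stratified by block. The one-copy construct will remain the standard unless another clearly beats it on that outcome. Later screens will use about 3/p plants, where p is the chosen construct's precise rate.

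Support for a copy-number penalty is sparse and laboratories report conflicting results, so every block will include the one-copy construct as our own check.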